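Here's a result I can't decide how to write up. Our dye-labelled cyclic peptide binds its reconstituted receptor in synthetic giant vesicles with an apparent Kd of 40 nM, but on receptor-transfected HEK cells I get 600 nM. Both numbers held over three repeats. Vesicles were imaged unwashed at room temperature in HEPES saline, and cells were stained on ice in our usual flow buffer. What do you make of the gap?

My first suspect is the flow buffer. If it contains BSA or serum, albumin can bind a dye-labelled cyclic peptide and lower its free concentration enough to explain fifteenfold. I wouldn't attribute the gap to biology until the conditions match.

1. Test the buffer by repeating the vesicle titration in it, with osmolarity matched. A shift towards 600 nM largely settles it. If so, test albumin and any EDTA separately, since some receptors need divalent cations.
2. Washing, if your cells were washed, loses bound peptide, and a 40 nM binder can dissociate in seconds to minutes. Read them unwashed, subtracting the signal from untransfected cells.
3. Binding on ice may not reach equilibrium, or may have a different affinity. Compare your usual incubation with one three times longer, then try room temperature, watching for internalisation.
4. Highly expressing cells can deplete the peptide in small volumes. If fivefold fewer cells shifts the curve, increase the staining volume.

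The quickest overall check is one unwashed cell titration in HEPES saline at room temperature. Include receptor-free vesicles and unlabelled competitor too, because dye partitioning into lipid can flatter the vesicle result.

If the gap survives, receptor state, glycocalyx or lipid composition become reasonable explanations. For now, report both as apparent Kd values with their conditions, and say that they aren't directly comparable.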